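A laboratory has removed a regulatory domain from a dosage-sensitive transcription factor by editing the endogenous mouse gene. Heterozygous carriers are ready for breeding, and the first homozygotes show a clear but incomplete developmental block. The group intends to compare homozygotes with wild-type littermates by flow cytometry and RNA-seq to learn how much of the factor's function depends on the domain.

**1. Why might this comparison understate the domain's role, despite the clear block?**

If the domain helps repress its own gene, deleting it can raise protein two- to threefold. The surplus of weakened protein partly compensates, so even an obvious defect may be milder than it would be at normal dosage.

**2. What should the group breed and measure?**

It should obtain a null allele immediately and cross Δ/+ with +/−, giving equal shares of Δ/−, +/−, Δ/+ and +/+, while also breeding Δ/Δ and a complete-loss reference. Before sequencing, it should stain stage-matched cells intracellularly for a retained epitope and calculate R = (mutant − null)/(wild type − null) from geometric mean fluorescence.

**3. Which mutant belongs in the main comparison with wild type?**

The one with R nearest one does, usually Δ/− when homozygotes have double the normal protein or more. Both should be phenotyped. Less protein and a worse defect in Δ/−, with +/− near normal, supports compensation. Evidence for this effect comes from one factor, so every new allele needs measuring.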